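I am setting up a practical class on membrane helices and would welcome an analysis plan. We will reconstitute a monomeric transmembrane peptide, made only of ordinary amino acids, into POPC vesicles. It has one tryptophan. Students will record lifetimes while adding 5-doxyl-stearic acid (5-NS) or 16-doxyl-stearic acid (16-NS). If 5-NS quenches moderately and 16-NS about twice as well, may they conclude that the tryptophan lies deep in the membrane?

Yes, they may. The reading becomes unsafe when a peptide carries a lipid anchor, such as cholesterol or tocopherol, and responds to 16-NS with no response to 5-NS. A tryptophan can then appear buried while remaining at least partly in contact with water. Your helix has no anchor, and both probes reach its tryptophan, so conventional depth analysis applies.

Have the class proceed as follows.

1. Measure the mean lifetime, τ0, of the reconstituted peptide without quencher.
2. Add each probe in steps to its own sample, and record the lifetime, τ, after every addition.
3. Convert the amounts added to concentrations in the membrane, [Q], using each probe's partition coefficient.
4. Fit τ0/τ = 1 + Ksv[Q] and compare the two constants.

The doxyl group of 5-NS samples the region just beneath the headgroups, whereas that of 16-NS mainly samples the interior. With the larger constant belonging to 16-NS, students should report a tryptophan deep in the hydrocarbon core, toward the bilayer center.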